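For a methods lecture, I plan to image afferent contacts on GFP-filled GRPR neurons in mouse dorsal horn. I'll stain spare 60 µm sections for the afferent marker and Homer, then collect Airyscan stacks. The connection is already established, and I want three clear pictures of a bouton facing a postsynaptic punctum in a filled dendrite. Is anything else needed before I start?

Best answer: You're identifying synapses with a marker whose sensitivity varies among cell types, which matters whenever unseen synapses enter the conclusion. On GRPR neurons many stain very poorly for Homer, for no known reason, despite normal Homer1 mRNA and strongly stained neighbours. Totals come out low and input fractions may shift, so counting calls for Cre-dependent PSD95-tagRFP with the fill.

You, however, only want three positive examples. Faint synapses will be present in your sections, but they can't make a clearly stained one any less real, and you claim nothing about frequency. Go ahead with the Homer stain and photograph three clear contacts.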